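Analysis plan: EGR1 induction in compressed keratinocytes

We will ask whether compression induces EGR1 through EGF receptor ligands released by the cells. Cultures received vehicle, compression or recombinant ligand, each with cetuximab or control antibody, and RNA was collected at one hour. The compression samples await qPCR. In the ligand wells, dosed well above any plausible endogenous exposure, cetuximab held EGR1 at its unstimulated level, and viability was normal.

An unchanged response can mislead when a blocker has been validated on one gene and the gene under study saturates at much lower ligand doses. Here blockade was verified on EGR1 itself, against ample ligand, so the standard analysis applies without further titration.

We will model EGR1 ΔCt on compression, antibody and their interaction, with donor as a blocking factor. Reduced induction under cetuximab will indicate a contribution from the receptor. Preserved induction, with a confidence interval excluding a meaningful reduction, will support EGF receptor independence under these conditions.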